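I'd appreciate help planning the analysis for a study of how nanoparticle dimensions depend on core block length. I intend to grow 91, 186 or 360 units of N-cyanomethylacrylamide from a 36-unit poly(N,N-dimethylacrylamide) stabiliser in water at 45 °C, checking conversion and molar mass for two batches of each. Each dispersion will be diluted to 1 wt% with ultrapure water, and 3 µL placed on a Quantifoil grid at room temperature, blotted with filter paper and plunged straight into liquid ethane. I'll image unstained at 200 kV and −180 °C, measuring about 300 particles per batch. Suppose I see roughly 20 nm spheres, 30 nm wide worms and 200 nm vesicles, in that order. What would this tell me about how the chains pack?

I'll start in the flask, where monomer could remain unreacted or stabiliser could fail to extend. Your conversion and molar mass checks should reveal either, so I can trust the block lengths.

Next comes dilution. Poly(N-cyanomethylacrylamide) becomes more soluble on warming, especially when short, so chains could leave the particles and become invisible. But cooling from 45 °C to room temperature strengthens their association, and 1 wt% is still fairly concentrated. I might lose the shortest chains from the 91-unit sample, but wholesale reorganisation seems unlikely.

On the grid, blotting can align worms, and thin ice can exclude or flatten large vesicles. That could noticeably bias the 200 nm figure, which I would compare with light scattering. To invent the whole sequence, however, it would have to rebuild cohesive, hydrogen-bonded cores within seconds or remove the dominant population. Neither is likely, and 20 to 30 nm objects fit comfortably in the film. Finally, the hydrated corona gives little contrast, so the measured widths mainly represent cores.

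Do those widths make sense? At roughly 0.25 nm per unit, the core blocks have contour lengths of 23, 47 and 90 nm. Sphere and worm radii of 10 and 15 nm need only about 45% and 30% extension to reach the centre. Assuming dry cores and roughly 0.14 nm³ per unit, I get about 300 chains per sphere, with interfacial areas per chain near 3.8 nm² for spheres and 3.5 nm² for worms. Core hydration would lower that count and raise the areas.

I would read this as the conventional packing progression: increasing core volume against a fixed stabiliser favours lower curvature, taking spheres to cylinders to bilayers. The vesicle diameter mostly reflects the lumen and says little about chain extension, so measure wall thickness and compare half of it with the sphere and worm radii.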